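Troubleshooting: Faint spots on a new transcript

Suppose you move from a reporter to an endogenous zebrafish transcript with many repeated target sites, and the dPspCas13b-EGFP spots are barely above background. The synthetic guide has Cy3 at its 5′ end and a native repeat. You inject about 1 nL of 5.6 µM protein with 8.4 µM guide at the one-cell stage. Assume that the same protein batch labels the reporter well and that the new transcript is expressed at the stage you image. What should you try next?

Most people would try a few other spacers, and here that is the right response. Labeling efficiency varies with the spacer, so one weak guide says little about whether a transcript can be imaged.

Changing spacers would be premature if the guide carried Cy3 on its 3′ direct repeat. That placement abolishes dPspCas13b labeling in zebrafish embryos and can make a good spacer look useless. Your dye is on the 5′ spacer end, which works, and your repeat is native. The dose is also suitable, so go ahead with an ordinary screen.

1. Choose several new spacers complementary to different parts of the repeated region. Check that their sites recur in the transcript, and avoid close matches to other RNAs.

2. Order each as a synthetic guide with 5′ Cy3 and a native repeat. Holding the chemistry constant lets you attribute differences to the spacer.

3. Assemble each guide with the same protein batch at your present concentrations, and inject about 1 nL into one-cell embryos.

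4. Include the original guide as a baseline, the reporter with its guide as a positive control, and a nontargeting guide to show the background.

5. Image several embryos per guide at the same stage, using the same laser power and exposure.

6. Rank the spacers by spot signal-to-noise in the EGFP channel. Cy3 guides produce nonspecific cytoplasmic spots, so a count of Cy3 puncta would be a poor basis for choosing.

7. Fix embryos injected with the best candidates and use single-molecule FISH, in a separate color, to check that the EGFP spots coincide with the transcript.

Keep the dye where it is, and carry the spacer with the clearest confirmed spots into your time-lapse experiments.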